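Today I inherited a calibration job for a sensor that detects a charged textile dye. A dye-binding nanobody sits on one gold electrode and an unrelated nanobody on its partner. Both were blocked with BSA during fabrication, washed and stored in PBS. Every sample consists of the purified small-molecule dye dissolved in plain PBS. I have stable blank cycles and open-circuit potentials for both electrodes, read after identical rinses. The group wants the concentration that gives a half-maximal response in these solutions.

A hurried verdict would reject this calibration because the control was only BSA-blocked and checked in buffer, and that would waste usable data. The worry applies when samples bring protein to the surface. Such contact can move a nanobody control's potential even after the protein is rinsed off, distorting the subtracted signal. That is when an overnight lysozyme soak is worth trying.

These samples contain only dye and salts. The BSA exposure ended before the baselines were taken, and no protein arrives afterward, either as analyte or as matrix. Nothing in this run can set off that protein-induced shift, so I have no reason to add a conditioning step.

I will proceed normally, calculating each electrode's displacement from baseline, looking over both traces and subtracting the partner to account for shared drift and nonspecific dye effects. Then I will fit a saturation curve, make sure the upper concentrations approach a plateau, and give the half-maximal concentration with its confidence interval. My report will specify that the value applies to dye in PBS.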